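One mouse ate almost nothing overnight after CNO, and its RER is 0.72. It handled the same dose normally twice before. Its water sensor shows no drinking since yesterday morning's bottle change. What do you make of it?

I suspect the bottle is blocked or airlocked, and the mouse has stopped eating because it is thirsty. The drinking stopped at the bottle change, and it has tolerated this dose twice. An RER of 0.72 just means it is burning mostly fat, as any fasting mouse would.

Check it now, because it may have had a day without water. Touch the sipper tip to see whether a drop forms, make sure the bottle is seated and any access gate is open, and swap in one you have seen flow. Weigh the mouse, look for skin tenting and sunken eyes, and put gel or wet chow on the floor. Tell the vet or care staff today, and get them immediately if it is hunched, cold, sluggish or near your weight loss limit. Warm subcutaneous saline, typically 0.5 to 1 mL, is the usual treatment under their direction.

What you find should separate the possibilities:

- If the sipper is dry and the mouse drinks eagerly, you have your answer. An empty bottle and wet bedding mean it leaked, so change the bedding too. Eating should resume within hours, with RER rising behind it.
- If water flows and the bottle has lost a normal amount, the sensor may have been knocked or disconnected. Test it, then check for a jammed hopper, since the RER says the fast was real.
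- If food and water are both accessible but the mouse ignores them, treat it as ill, possibly from an injection injury, and have the vet examine it. I'd only suspect the CNO if it was a fresh preparation or others given it also ate less.

If the water failed, exclude that night and the rebound period, and record why. Repeat the dose once weight and intake are back at baseline, usually after two or three days. Check the other bottles from that change too, and in future confirm that every channel registers drinking before you inject.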